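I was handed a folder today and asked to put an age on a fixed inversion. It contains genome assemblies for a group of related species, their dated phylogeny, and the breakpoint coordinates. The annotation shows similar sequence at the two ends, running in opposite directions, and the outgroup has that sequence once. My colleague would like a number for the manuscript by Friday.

What event would the divergence between those ends actually date? If repair of staggered breaks made the copies, it dates the inversion. If they were tandem neighbors that a later inversion pulled apart, it dates something possibly much older. The layout is identical, and the outgroup could have branched off before either event. I would like to choose the one-step history, but breaks between duplicates are too common for that. Their frequency is poorly known, so I must check this locus itself.

First I will mark the carriers on the phylogeny. Their common ancestor gives the younger limit and their split from the nearest noncarriers gives the older one, allowing for ancestral polymorphism.

Next I will align both ends with the uninverted arrangement. Shared intergenic sequence and broken genes favor one event. Two whole genes, or adjacent copies in a close noncarrier, point to earlier duplication.

Only then will I compute T = K/(2r) from the corrected divergence and per-lineage neutral rate. Unless structure and interval both support T, my colleague gets the interval, with T as a rough ceiling that later gene conversion could invalidate.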